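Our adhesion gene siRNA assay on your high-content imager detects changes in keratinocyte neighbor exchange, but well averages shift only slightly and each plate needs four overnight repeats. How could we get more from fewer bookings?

Your best gain is probably to score individual cells and junctions instead of averaging wells. siRNA knockdown is uneven, so unaffected cells dilute the signal, and the effect may be concentrated where depleted cells meet normal ones.

1. Start with your existing movies. Extract four-cell vertex lifetimes and the fraction of attempted exchanges that complete. A small group of long stalls can barely move a mean.

2. Fix the next plate immediately after imaging, stain for the target and reimage the same fields. Match cells to their tracks, then compare contacts between two depleted cells, two normal cells and one of each. Keep pairs losing and gaining contact separate, and note depletion in the surrounding cells, since the effect may depend on position. Fluorescent siRNA uptake is a poor substitute for staining.

3. On that plate, make deliberate mosaics for two or three hits. Transfect separately at about 10 to 20 nM, label the populations, and mix knockdown and nontargeting cells 1:1 the next day. Image 48 to 72 hours after transfection, alongside pure populations and a mixture of two labeled controls. This also works for targets without good antibodies.

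4. Let that result set the format. If mixed groups show the largest effect, screen mosaics, because stronger uniform knockdown could shrink your signal. If the effect simply follows depletion, optimize transfection or allow another day for protein turnover.

5. Reduce plate noise. Keep density and time since the calcium switch constant, scatter controls across the plate, fill outer wells with buffer and normalize within each plate. Leaving freshly seeded plates level at room temperature for 20 to 30 minutes helps even out settling.

6. Shorten the runs. Reanalyze old movies in four to six hour windows, and if one window retains the effect, fit two staggered plates into a booking. Keep frames about five minutes apart, sacrificing fields first.

Junctions within a well aren't independent replicates, so summarize each contact class per well and use independent transfections for your statistics. If the pilot separates controls cleanly, screen once or twice and reserve three full repeats for hits.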